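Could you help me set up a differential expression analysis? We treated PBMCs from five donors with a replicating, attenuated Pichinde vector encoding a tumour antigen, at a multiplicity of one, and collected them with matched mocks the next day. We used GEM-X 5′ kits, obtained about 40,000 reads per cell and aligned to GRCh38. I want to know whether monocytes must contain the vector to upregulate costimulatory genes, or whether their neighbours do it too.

Comparing exposed with mock would mix carriers and bystanders, so label the carriers first. Your current libraries should suffice, since standard oligo-dT picks up Pichinde RNA despite its missing poly(A) tail. Realign all samples to GRCh38 plus annotated NP, GP, L, Z and antigen coding sequences. Mark cells with any vector count, tightening that cutoff if exposed lymphocytes or empty droplets show appreciable background. Expect around a third of monocytes. Then compare positive, exposed negative and mock monocytes within donors, remembering that some apparent bystanders may be missed infections.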